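An overexpressed, constitutively active receptor can lower in tissue the same phospho-signal that it raises in cultured cells. Activated Baboon, the fly Activin receptor, raises phospho-Mad in cultured cells that overexpress Mad, yet in the larval wing pouch it lowers phospho-Mad enough to erase the normal BMP gradient. Be alert whenever you express an activated receptor where a related pathway already produces your readout. If you look only for a gain, you will miss the inhibition and can wrongly conclude that the receptor cannot produce that signal in tissue.

1. Check for loss of the existing signal. Stain driver-only and activated-receptor samples in parallel, and quantify the signal where it is normally high inside the expression domain, relative to tissue outside it, using knockdown of the related pathway's receptor as a reference. If it falls, treat the transgene as also inhibiting that pathway.

2. Test whether the transgene can itself produce that signal by depleting its preferred substrate, with and without the transgene. Baboon's preferred substrate, dSmad2, restricts its phosphorylation of Mad. Activated Baboon plus dSmad2 knockdown gives strong phospho-Mad throughout the expression domain, whereas neither does alone.

3. Repeat that combination with the related pathway's receptor knocked down. The exposed phospho-Mad persists after knockdown of the BMP receptor Thickveins.

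4. Treat the cause of the loss as a separate question, since blocked output explains only why no signal is added. The likely explanation is titration, in which excess Baboon draws the shared type II receptor Punt away from BMP complexes. Alternatively, overactive dSmad2 could suppress BMP signaling.

5. To probe whether titration occurs, a workable approach is to co-express the shared partner, alongside a partner-only control. Extra Punt with activated Baboon, but not Punt alone, gives phospho-Mad across the whole domain. This fits titration but could also reflect more phosphorylation of Mad by Baboon itself. Call the cause titration only if extra partner restores a signal that depends on the related pathway's receptor.

This suppression is established for one overexpressed receptor, in one tissue and stage, with its preferred substrate present. Adult wing defects from the same transgene instead require Mad, and at endogenous levels Baboon does not detectably suppress phospho-Mad in wing disc, fat body or gut. Examine mutants, therefore, before inferring a receptor's normal role. With any other activated receptor, tissue or stage where a related pathway is active, run the check in step 1 before treating the transgene as a pure gain of function.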